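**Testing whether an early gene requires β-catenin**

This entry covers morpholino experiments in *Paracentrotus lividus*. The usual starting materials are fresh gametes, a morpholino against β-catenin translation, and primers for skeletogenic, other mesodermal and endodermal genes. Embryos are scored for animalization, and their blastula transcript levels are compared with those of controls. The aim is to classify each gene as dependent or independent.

1. Deliver the morpholino into unfertilized eggs. Fertilization triggers β-catenin synthesis, and protein already made escapes the knockdown.
2. Block some siblings 20 minutes after fertilization. That interval should suffice for roughly normal skeletogenic transcript levels, but verify it locally because the timing evidence is limited.
3. Judge by expression, because both groups will look animalized.
4. Classify genes lost only in the first group as dependent, with brief production sufficient. If you have only the later block, record unchanged genes as unresolved, since early protein may have activated them.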